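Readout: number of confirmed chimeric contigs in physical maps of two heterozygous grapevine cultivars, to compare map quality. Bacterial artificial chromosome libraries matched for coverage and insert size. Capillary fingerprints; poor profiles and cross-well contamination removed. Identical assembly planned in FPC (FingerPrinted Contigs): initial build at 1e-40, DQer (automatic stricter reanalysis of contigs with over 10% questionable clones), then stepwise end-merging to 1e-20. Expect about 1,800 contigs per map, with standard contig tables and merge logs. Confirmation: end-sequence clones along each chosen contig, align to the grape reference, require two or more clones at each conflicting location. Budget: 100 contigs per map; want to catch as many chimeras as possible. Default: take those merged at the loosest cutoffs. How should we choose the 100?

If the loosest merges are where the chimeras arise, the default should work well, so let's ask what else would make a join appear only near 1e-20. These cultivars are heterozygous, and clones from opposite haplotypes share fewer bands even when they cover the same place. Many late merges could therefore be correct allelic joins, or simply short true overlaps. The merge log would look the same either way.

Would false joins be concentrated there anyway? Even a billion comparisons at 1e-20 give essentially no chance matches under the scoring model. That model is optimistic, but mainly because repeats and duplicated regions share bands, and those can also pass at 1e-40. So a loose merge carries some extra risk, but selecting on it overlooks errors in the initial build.

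So let's follow one of those early errors through the pipeline. Two regions share enough bands to be stacked together, their other bands disagree, and many clones get labelled questionable. The DQer then tightens the cutoff. If the shared bands are numerous enough, the join holds, and the contig reaches your final map with its questionable clones still in it. The merge log would show nothing, but the contig table would.

Mixed haplotypes could look similar, and we can't think our way to how often each occurs. What has been found experimentally is that contigs still around 20% questionable or higher are good suspects, and that false joins in them often withstand a stricter rebuild. Others have had different results, and the evidence is slight, so I'd treat it as a lead to verify.

I'd sort each map by its remaining fraction of questionable clones, pass over contigs too small to confirm, and take the first 80. Then I'd add ten loose merges and ten random low-fraction contigs, whose confirmation rates will give you a rough idea of whether the lead holds in your material. Use that allocation for both cultivars, and count a chimera only when the end sequences meet your rule.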